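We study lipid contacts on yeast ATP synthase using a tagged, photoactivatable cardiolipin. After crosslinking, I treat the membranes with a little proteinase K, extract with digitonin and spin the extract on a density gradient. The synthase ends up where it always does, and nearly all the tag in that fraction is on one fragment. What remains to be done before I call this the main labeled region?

Reading only the synthase fraction is customary, but it misses any tagged piece that detached while the remainder sedimented almost unchanged. How often that happens is unknown, so check. Label with and without excess ordinary cardiolipin, and run gels of all fractions plus the pellet. Use mass spectrometry on every competable band, since synthase pieces may lie among other cardiolipin-binding proteins near the top. Rank the synthase fragments by competable signal summed over the gradient, corrected for loading. Finally, look for missing bands in a directly loaded digest of labeled, purified synthase.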